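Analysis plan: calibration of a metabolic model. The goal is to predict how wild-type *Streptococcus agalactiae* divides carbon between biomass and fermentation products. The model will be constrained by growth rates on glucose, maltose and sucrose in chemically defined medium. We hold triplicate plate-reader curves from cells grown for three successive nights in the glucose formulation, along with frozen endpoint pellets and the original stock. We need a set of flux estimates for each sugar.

Calibration must wait for genotyping. Even one overnight in defined medium can enrich mutants of *fabT*, the fatty acid synthesis repressor gene, so these rates may overstate wild-type growth and bias the fluxes. We will Sanger sequence *fabT* from whole pellets against the stock, recognizing that variants below 15–20% can escape detection. Model inputs will come from new curves: three colonies precultured only in Todd Hewitt, washed twice in sugar-free defined medium, and inoculated directly into the assay. We will sequence those inocula and endpoints too, and exclude mutant-enriched cultures from calibration.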